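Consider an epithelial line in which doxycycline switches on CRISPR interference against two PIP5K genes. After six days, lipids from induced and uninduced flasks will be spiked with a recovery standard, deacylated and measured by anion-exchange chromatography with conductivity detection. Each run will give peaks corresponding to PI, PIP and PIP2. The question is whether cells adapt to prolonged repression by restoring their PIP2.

Most people would divide the PIP2 peak by the PI peak and read an unchanged value as adaptation. To see what this assumes, write each peak as a product:

Peak area = cell number × lipid per cell × recovery × detector response.

Dividing two peaks from one run cancels cell number and shared recovery, which makes the ratio precise. Comparing induced with uninduced flasks then cancels detector response:

Fold change in PIP2/PI = fold change in PIP2 per cell ÷ fold change in PI per cell.

The ratio therefore tracks PIP2 only when the last term equals one. If both lipids fall to 0.75 of control, it reads 1.00, while unchanged PIP reads 1.33. Replication cannot remove that factor.

There is reason to examine it. Joint PIP5Kα/γ knockdown in MCF10A cells leaves viability largely intact yet lowers measured PI, possibly through a reduction in each cell's content. Your repression system could show a similar fall.

The equations give the procedure. First, divide PI by the recovery standard alone, leaving a quantity proportional to cell number times PI per cell. Second, compare this between matched flasks in at least three experiments. Third, accept the denominator only if the confidence interval excludes a shift that would alter your verdict. A flat ratio then supports maintained PIP2.

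Fourth, if PI fails, you need an independent estimate of input to separate the two factors in that product. Try total protein, but measure its scatter, since its errors no longer cancel with those of the lipid peak.

Finally, if that scatter swamps the effect you care about, leave adaptation undetermined and test PIP5K dependence acutely. Run a 30-minute inhibitor titration against vehicle, confirm with a second compound, and use the peak ratio wherever PI proves stable.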